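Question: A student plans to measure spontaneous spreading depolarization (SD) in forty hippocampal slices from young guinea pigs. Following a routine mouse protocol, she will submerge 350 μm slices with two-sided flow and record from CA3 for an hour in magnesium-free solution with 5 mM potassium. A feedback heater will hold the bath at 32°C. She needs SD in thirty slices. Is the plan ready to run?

Model answer: Temperature drift is a common concern in long recordings, but the feedback heater deals with it.

The weak point is a yield transferred from one animal to another. Copying a procedure reproduces the stimulus, but not necessarily the tissue's readiness to cross a threshold unprompted.

She is assuming that guinea pigs behave like mice. If mice owe their susceptibility to having more circuitry within a slice, which is unproven, a larger brain might yield far less SD, and her animals would be wasted. This is only a suspicion.

She should check it first, because in rats and mice, species and chamber largely dictate the response. Mouse slices give SD about 80% of the time with two-sided flow and 20% without, while even young submerged rat slices give mainly seizure-like events and little or no SD. She should pilot about ten slices from several guinea pigs, with mouse slices as a positive control. No SD in ten would put the rate below roughly 30%, or somewhat more with clustering by animal. She should then switch to mice, or test a true interface chamber.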